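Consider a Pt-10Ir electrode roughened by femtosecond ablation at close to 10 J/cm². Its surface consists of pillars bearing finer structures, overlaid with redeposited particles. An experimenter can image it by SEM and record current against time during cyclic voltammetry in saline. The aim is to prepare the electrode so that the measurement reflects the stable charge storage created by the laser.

Begin with charge storage capacity, Q = ∫|I|dt/A, integrated over one cycle, where A is geometric area. All accessible, electrically connected metal contributes, so approximately Q = T + P, with T from attached texture and P from loose particles.

Cycling sheds particles, so cleaning should eliminate P. If it also destroys a fraction f of the texture's contribution, the result is Q = (1 − f)T.

The observed drop is therefore P + fT, and voltammetry alone cannot separate cleaning from damage. A plateau with longer cleaning shows only that losses have stopped. A final micrograph shows only what survived. Detecting breakage requires images of the same place before and after treatment.

It also follows that, between equally stable surfaces, we want the smaller f. Ethanol sonication can sever structures as big as 5–10 µm in one minute. CO₂ snow achieves similar stability while severing pieces up to 2–4 µm, and generally leaves higher Q and capacitance.

Hence, spray snow at about 30° to the stage, and use paired images to find the mildest exposure that removes the particles. Verify that cycling changes the surface much less than an uncleaned control, then maximize Q among stable conditions. Fragment size does not determine f, and the penalty depends on fluence, so measure Q for your own settings.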